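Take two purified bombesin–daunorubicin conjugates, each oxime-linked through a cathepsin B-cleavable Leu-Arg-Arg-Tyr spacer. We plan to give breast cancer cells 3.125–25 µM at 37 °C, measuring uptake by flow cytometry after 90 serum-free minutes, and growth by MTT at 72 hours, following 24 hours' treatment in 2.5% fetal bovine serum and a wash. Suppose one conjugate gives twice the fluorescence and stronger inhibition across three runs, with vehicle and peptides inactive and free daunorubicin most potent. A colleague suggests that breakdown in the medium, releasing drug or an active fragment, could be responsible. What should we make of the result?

We can reasonably conclude that one conjugate delivers more daunorubicin-bearing material into these cells and inhibits their growth more strongly. Breakdown in the medium is unlikely to explain the difference.

Because free daunorubicin is the most potent treatment, a little released drug could matter, but the oxime bond is very stable at culture pH over these times. Even when the spacer is cleaved, the product is daunorubicin still attached to the linker and an amino acid or short peptide. Such charged fragments should enter cells much less readily than free drug, so clipping outside the cell would tend to reduce activity. Cathepsin B works mainly in lysosomes, and we measure uptake after only 90 minutes without serum, leaving little opportunity for extracellular proteolysis. The 24 hours in 2.5% serum allow somewhat more, but both conjugates share the same linkage and spacer, and the growth ranking matches the one already seen without serum.

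We would therefore take the stronger conjugate forward, with greater uptake as the likely reason for its better inhibition.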